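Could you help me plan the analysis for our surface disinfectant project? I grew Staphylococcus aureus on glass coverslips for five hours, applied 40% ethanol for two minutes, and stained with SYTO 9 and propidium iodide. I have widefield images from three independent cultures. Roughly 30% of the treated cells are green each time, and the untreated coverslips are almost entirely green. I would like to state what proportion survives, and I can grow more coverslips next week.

For now, write that at most about 30% of imaged cells survived and at least about 70% were damaged. The green cells are the ones to investigate. SYTO 9 binds something at the cell perimeter as well as nucleic acids, and propidium iodide (PI) does not replace it there. A damaged cell that has apparently lost its nucleic acids gives PI nothing to stain but keeps its green outline, which your microscope blurs into a dot. Consistent repeats and healthy controls cannot exclude this.

Here is what I would do next week.

1. Prepare treated, untreated and killed coverslips, and image them finely enough to distinguish rim from interior, ideally by structured illumination. This step matters most.
2. Inspect each channel separately, since the brighter colour can mask the other. Score green interiors without PI as intact (I), red interiors with or without green rims as damaged (R), and hollow, PI-negative green rings as also damaged (H).
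3. Calculate the intact fraction as I/(I+R+H). Calling rings live inflates it by a factor of 1+H/I. If half your green cells proved hollow, 30% would become 15%, but you must measure the actual share.
4. On unstained coverslips, add DAPI, then PI, then SYTO 9, imaging the same cells after each. Empty cells should emerge only at the end, as rings. SYTO 9 goes last because 405 nm light excites it too. FM 1-43 can confirm that the rim lies at the membrane.
5. Obtain colony counts, because an intact membrane does not establish survival.

Also look for red shells around green interiors. These suggest extracellular nucleic acids on intact cells, and if they are common, neither limit holds.

The evidence for rings is qualitative, largely from one strain, and other laboratories report mixed results. Let your own images decide whether they matter for your strain and dye concentrations.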